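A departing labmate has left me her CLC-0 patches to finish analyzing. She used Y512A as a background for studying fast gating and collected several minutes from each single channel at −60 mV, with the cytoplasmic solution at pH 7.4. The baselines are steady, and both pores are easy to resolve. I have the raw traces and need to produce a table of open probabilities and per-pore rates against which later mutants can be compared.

Zero current can mean either that both fast gates are shut or that the shared slow gate has closed. Despite its reputation for suppressing inactivation, Y512A closes that slow gate roughly every second under these conditions. Some closures last under 200 ms and hide in the tail of the fast events. Cutting only conspicuous silences would therefore leave my open probability and opening rate too low, with little effect on the closing rate.

1. I'll view a copy filtered at about 5 Hz to expose slow closures, and idealize a separate 100 Hz copy into three levels.
2. I'll plot the cumulative zero-current dwell distribution semilogarithmically and fit its initial straight part for τ₀, expecting about 10 ms. A tail above the line signals slow closures.
3. I'll discard every zero-current event longer than 5τ₀, about 50 ms, with its full duration and both adjoining transitions. This is the essential step, and it costs under 1% of true fast closures, or about 4% of their time.
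4. From the retained times at each level, I'll calculate Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).
5. With Nᵢⱼ counting steps from i to j, I'll calculate opening as α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing as β = (N₂₁ + N₁₀)/(2T₂ + T₁), correcting for missed events if dwells approach the dead time.
6. I'll check occupancies against (1−Po)², 2Po(1−Po) and Po², and τ₀ against 1/(2α). If N₁₂/T₁ clearly exceeds α, contamination remains.
7. I'll repeat with cutoffs from 4τ₀ to 10τ₀ and report the sensitivity and fraction of time removed.

No cutoff catches slow closures as brief as fast ones, so failed checks would send me to a model with explicit inactivated states. The 50 ms figure is a convention that needs reassessing if voltage, chloride, pH or temperature changes. I'd rather build the later mutants on the cleaner C212S background, but the evidence for it is limited to one voltage, so I'd inspect our own traces first.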